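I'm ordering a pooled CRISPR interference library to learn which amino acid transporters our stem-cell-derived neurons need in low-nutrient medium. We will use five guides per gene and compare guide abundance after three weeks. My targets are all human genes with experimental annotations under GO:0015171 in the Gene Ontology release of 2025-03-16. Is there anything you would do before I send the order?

Yes, read the descendant terms first. Experimental evidence supports a gene's annotation, but the is_a links above it can still be wrong. Your release files glutamate-gated ion channels (GO:0004970) under amino acid transporters, although glutamate only opens them. A receptor knockdown that altered survival would then look like a nutrient requirement.

Check that each contributing term's definition means an amino acid crosses the membrane. Remove misplaced terms with their descendants, then rebuild your targets from direct annotations to what remains. Order once the glutamate receptors are gone and familiar carriers are still listed.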